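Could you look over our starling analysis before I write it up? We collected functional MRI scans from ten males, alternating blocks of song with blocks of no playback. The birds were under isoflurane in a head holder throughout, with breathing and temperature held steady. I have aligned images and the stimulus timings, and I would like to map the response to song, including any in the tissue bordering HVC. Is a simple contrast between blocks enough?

The standard approach is to contrast song with no playback, and its weakness is that it captures anything else the song makes a bird do. Awake, unrestrained birds may hop during playback even in darkness, activating tissue around the song nuclei. In that setting, you would select birds by measured stillness and test extra animals to replace the movers.

Your starlings were anesthetized and held in place during both kinds of block. They could not hop in response to song, so the simple contrast is appropriate, and you need neither extra birds nor a separate group of movers.

Run your normal image quality checks, convolve the song blocks with a suitable hemodynamic response, and fit that model for each bird. Take the individual contrasts into a group analysis and correct for multiple comparisons. Describe significant clusters as responses to song under isoflurane, which can weaken or alter auditory activity. Near HVC, keep your anatomical claims within the resolution of the images, because a voxel may include both the nucleus and its border.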